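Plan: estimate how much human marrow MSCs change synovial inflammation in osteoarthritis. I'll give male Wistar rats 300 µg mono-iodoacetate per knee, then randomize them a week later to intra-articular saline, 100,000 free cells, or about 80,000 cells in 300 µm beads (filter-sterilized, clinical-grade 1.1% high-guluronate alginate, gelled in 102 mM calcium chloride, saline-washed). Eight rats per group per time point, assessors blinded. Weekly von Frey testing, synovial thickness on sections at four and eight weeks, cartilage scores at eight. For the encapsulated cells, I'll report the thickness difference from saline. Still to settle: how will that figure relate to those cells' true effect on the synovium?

I start with what separates the two groups being subtracted. The encapsulated group receives cells and alginate, while the saline group receives neither. The difference therefore isolates the cells only if the beads themselves leave synovial thickness alone.

I doubt that they will. Clinical-grade, high-guluronate alginate reduces the risk from impurities, and washing removes most free calcium. Still, each 300 µm bead holds about 14 nL, so a dose of roughly 10–20 µL means about a thousand beads in a very small, moving, already inflamed joint. They can persist for weeks, lodge in the synovium and attract macrophages and a fibrous covering. That response adds directly to the thickness I am measuring. It would only need to be comparable to a modest cell benefit to erase it, and since iodoacetate synovitis tends to subside after its early peak, there may be little thickening left to reverse by weeks four and eight.

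I also wonder about a rat response to human cells. Alginate limits direct immune contact, though shed antigens can escape. Any such reaction is part of these cells' effect in this model, so it limits translation more than it biases the estimate. The free-cell group cannot separate out the alginate contribution either, because dose, survival and immune exposure all differ.

I expect the difference from saline to understate the cells' benefit, possibly showing no improvement or even a thicker synovium despite active cells. It measures the net effect of cells plus beads, and the size of the bead contribution has to be measured. I would add empty beads from the same alginate, matched in number and processing, at both time points. Loaded versus empty beads would then estimate the cells' effect, and empty beads versus saline the carrier's. I would also score lining thickness and infiltrate separately from tissue surrounding the beads.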